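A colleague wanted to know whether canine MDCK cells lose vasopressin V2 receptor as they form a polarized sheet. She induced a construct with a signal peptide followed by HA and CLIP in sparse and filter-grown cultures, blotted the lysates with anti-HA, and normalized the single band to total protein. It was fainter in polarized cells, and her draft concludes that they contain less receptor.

More complete maturation could also explain that fainter band. Even on SDS gels, anti-HA may miss the major, N-glycosylated form of receptors tagged this way. She should rerun the lysates with anti-SNAP/CLIP, adding a control given about 6 µM tunicamycin throughout induction. The slower band that the drug replaces with a faster one is mature receptor. Her comparison should use the background-subtracted mature and immature bands, summed and divided by total protein. Evidence for the problem comes from only one construct, so a parallel anti-HA blot should establish whether hers shares it.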